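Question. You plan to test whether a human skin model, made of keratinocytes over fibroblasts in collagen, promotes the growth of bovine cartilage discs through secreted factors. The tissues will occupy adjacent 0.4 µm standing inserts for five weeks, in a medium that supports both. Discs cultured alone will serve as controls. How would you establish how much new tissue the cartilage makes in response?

Model answer. Medium compatibility is the obvious concern, but this medium suits both tissues.

More troubling is that the design relies on a barrier to confine moving cells for over a month. Given that long, cells may turn up outside their compartment, and a bulk measurement credits whatever they build to the specimen they settle on. Here, skin fibroblasts would add weight, DNA and collagen to the discs, exaggerating both cartilage growth and the case for secreted signals.

Such fibroblasts can reach a neighboring 0.4 µm insert in about three weeks and coat its contents with cells and matrix. The route is unknown and laboratories report mixed results, so separation needs testing in this setup.

I would include skin models paired with empty inserts, and inspect well floors, insert walls and discs weekly. At harvest, I would image each disc before lifting or rinsing it, then stain both membrane faces and the floor for nuclei. Since a clean blank cannot clear the other wells, I would test the discs themselves, surface layer included, for human DNA, with skin model and unexposed cartilage as positive and negative controls. Only after verifying separation would I count gains in weight, DNA and collagen over the controls as the cartilage's own.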